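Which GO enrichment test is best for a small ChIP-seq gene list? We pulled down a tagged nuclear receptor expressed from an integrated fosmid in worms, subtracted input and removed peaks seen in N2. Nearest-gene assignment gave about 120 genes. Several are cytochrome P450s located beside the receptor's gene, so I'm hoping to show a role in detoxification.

A hypergeometric test with multiple-testing correction is a reasonable start, but fix the peak list first. Fosmid reads align to the receptor's native neighborhood, where extra copies can yield calls that survive both your controls. Those adjacent P450s could create the entire detoxification signal.

Remove every peak between the fosmid's end coordinates, then find the motif using what remains. Put back only individually supported peaks, for example distinct summits with a strong motif match that is uncommon in that interval. Then reassign genes, run GO and report what you removed and restored.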